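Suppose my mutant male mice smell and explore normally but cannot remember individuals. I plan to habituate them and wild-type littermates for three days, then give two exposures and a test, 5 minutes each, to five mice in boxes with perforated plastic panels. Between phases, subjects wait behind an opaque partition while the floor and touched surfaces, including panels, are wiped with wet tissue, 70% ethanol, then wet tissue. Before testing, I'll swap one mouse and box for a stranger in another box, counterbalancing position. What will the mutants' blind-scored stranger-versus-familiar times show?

The stranger arrives in a different box, while the four familiar mice stay in boxes that the subject has already nosed and touched. If his own scent remained on those panels, a mutant with normal smell could favor the unmarked box without remembering anyone.

For that to work, enough scent would have to survive to distinguish the old boxes from the new one. Your cleaning covers exactly those surfaces, panels included, between phases. Water and ethanol should remove most of what a few minutes of contact deposits, and any trace would be faint beside the odor of a live mouse behind each panel. The final wet wipe also limits ethanol residue, the partition hides the swap, and counterbalancing handles position preferences. Scent marking is therefore unlikely to create a preference here.

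The mutants should spend about as long investigating the stranger as they spend on the average familiar mouse. With five boxes, that is roughly 20% of total investigation time on the stranger, or a ratio near 1 against the mean of the four familiar mice. Individual animals will scatter around that value, with no consistent group preference. They should still investigate readily, since their smell and exploration are intact.

Wild-type littermates that have learned the individuals should spend longer on the stranger, so the deficit will appear as a genotype difference in the stranger-to-familiar ratio.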